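Does one clear response prove that a test can reveal another? In Chlamydia, tryptophan-free medium strongly induces starvation genes, yet can fail to cause the loss of transcript beyond tryptophan codons that harsher starvation produces. The second response probably needs a deeper shortage. A positive control vouches only for responses as easy to reveal as its own.

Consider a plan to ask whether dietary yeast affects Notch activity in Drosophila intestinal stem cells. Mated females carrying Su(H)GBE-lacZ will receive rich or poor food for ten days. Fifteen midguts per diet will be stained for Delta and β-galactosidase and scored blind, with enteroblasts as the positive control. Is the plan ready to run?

Here too, an easy response certifies the test for a different one, which could lie wholly below threshold. Bright enteroblasts offer the same false comfort as the starvation genes. Stem cells could read as background on both diets, concealing a real difference. The shortfall is in the readout, however, so a harsher diet is not the remedy.

The plan needs another reporter. Su(H)GBE-lacZ misses the low baseline activity of stem cells, whereas E(spl)mβ-lacZ detects it alongside a much stronger enteroblast signal. Use mβ, record continuous intensities in small Delta-positive cells, and subtract reporter-free background for each diet. Include adult-restricted Notch RNAi, with temperature-matched controls, to confirm that it abolishes the weak signal.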